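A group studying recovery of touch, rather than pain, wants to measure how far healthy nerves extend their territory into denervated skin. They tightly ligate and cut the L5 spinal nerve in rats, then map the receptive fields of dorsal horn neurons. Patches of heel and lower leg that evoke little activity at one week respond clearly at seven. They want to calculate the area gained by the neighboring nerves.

The usual calculation subtracts the early map from the late one, which wrongly credits the neighbors with any skin that L5 has reclaimed. Cut L5 axons can sprout above the knot, pass around it and reenter the sciatic nerve, conducting by two weeks and reaching the paw by three to four.

The late map therefore contains skin served by spared nerves, by regrown L5, or by both. It follows that:

Apparent gain = spared gain + newly responsive area served only by L5.

To remove the last term, interrupt that route.

1. Map the fields, then examine the ligature's ventral side under a dissecting microscope. Regrowth starts out translucent and is easily overlooked.
2. Free the stump and sever it, with every new strand, at the original injury site.
3. Map again immediately, and subtract the early area from this one.
4. Finally, record from centrally cut filaments across most of the L5 dorsal root to confirm that sciatic stimulation evokes nothing.

Report both late maps. Re-cutting also silences most spontaneous L5 firing, so some shrinkage could reflect altered spinal excitability.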